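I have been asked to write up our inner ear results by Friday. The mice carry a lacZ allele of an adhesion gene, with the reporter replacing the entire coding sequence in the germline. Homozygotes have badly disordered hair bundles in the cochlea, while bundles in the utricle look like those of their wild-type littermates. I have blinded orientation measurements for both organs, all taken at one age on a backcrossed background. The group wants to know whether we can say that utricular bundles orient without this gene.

One organ is badly affected and another is spared, so I should think about what this allele can still make. Many lacZ lines are gene traps, with a cassette sitting in an intron and the coding exons intact. Splicing around the cassette can then supply enough protein for a less demanding cell type, and a shared requirement looks selective. With such a line, I would want a verified germline deletion before calling the gene dispensable anywhere.

Here, though, the reporter replaces the whole coding sequence in every cell. No splicing event can recover exons that are gone, so leftover protein from this allele cannot explain the normal utricle. Breeding another deletion would add nothing.

I will do the ordinary analysis. I will summarize bundle orientation per animal, compare homozygotes with littermates in each organ, and give confidence intervals. If the utricular interval excludes a meaningful change, I will write that the gene is not required for normal utricular bundle orientation at this age and on this background.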